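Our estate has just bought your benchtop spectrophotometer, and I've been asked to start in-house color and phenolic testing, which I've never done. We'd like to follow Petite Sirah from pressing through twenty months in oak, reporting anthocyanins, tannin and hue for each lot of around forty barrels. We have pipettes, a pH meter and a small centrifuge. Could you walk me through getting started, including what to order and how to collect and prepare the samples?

Start with the modified Somers method for anthocyanins and hue, and methyl cellulose precipitation for tannin, following the Australian Wine Research Institute protocols. Check that your model reads at 280 nm. If it doesn't, use the Harbertson-Adams assay, which needs only visible light.

Order 10 mm quartz and 1 mm cuvettes, microcentrifuge tubes, 1 M hydrochloric acid, sodium metabisulfite, acetaldehyde, tartaric acid, ethanol, sodium hydroxide, methyl cellulose, ammonium sulfate and epicatechin as the tannin standard. Add pH 1.0 and 4.5 buffers for pH differential anthocyanins.

Tag twelve barrels per lot, representing your coopers and barrel ages. Before topping or sulfiting, draw 50 mL from the middle of each and pool into three composites of four. Sample at pressing, after malolactic fermentation, every three months and before bottling. Fill bottles completely, centrifuge for five minutes at about 10,000 g (longer if slower), and test that day, recording pH and free SO2.

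As pigment polymerizes, Somers anthocyanins become a small difference between two readings. After a year in new oak they can vary 30 to 50% between barrels, leaving a twelve barrel mean uncertain by 20% or more. The pH differential method may vary less, so run both from pressing and compare them on individual barrels at twelve months. If both scatter, sample more barrels or report wider margins.

Petite Sirah is very dark, so try 1:100 in acid for anthocyanins, reading at 520 nm after three hours, and dilute two or threefold for tannin. Keep absorbances below about 1.0 and record every dilution. Hue is A420 divided by A520. Expect anthocyanins to fall and hue to rise with age.

Practice until duplicates agree within about 5%, and include a freshly opened boxed red from one batch in each run to catch mistakes.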